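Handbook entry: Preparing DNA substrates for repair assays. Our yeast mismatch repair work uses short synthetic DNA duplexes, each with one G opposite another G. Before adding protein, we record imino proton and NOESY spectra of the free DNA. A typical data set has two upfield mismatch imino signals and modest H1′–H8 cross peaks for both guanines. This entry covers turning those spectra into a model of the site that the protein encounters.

1. Assume provisionally a Hoogsteen pair swapping between syn–anti and anti–syn. Exchange can broaden the normally intense syn cross peak, so weak NOEs cannot justify anti restraints.
2. Hydrogen-bond only the anti imino, to its partner's O6. The syn imino is exposed, although cold, acidic buffer can keep it visible.
3. Substitute N1-methylguanine at one mismatch position. It cannot donate an imino bond but fits as syn, trapping one orientation.
4. Measure C8 shifts, since roughly 4 ppm downfield indicates syn.
5. Check that only the exposed imino disappears, because widespread changes suggest an imposed structure.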